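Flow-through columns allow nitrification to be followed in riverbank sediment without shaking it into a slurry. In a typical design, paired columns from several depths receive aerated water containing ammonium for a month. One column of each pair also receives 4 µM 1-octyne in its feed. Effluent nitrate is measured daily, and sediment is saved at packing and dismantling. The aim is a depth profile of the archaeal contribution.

A continuous octyne supply does not guarantee that bacteria stop, and uneven inhibition can imitate an archaeal depth profile. Before assigning shares, compare bacterial amoA counts at packing and dismantling. Growth in treated columns that export nitrate indicates escape. In that case, estimate the remaining fraction of bacterial activity, f, at each depth by fitting a growth model jointly to nitrate and gene counts. Without growth, and with archaea unaffected, the treated-to-control ratio equals a + f(1 − a), so it only caps the archaeal share, a. Report unchecked rates as octyne-resistant nitrification that may include bacteria.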